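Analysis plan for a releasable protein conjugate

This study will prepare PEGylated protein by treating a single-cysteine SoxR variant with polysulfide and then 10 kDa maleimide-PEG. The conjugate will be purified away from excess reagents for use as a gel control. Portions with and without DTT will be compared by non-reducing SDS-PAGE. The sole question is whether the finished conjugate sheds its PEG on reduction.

The endpoint is a property of the finished conjugate, and the two planned lanes measure it directly. An unlabeled aliquot becomes necessary when a reversible shift is used to infer what polysulfide-treated protein was before labeling, since these variants can run as dimers without PEG and as modified monomers with it. No such inference is planned here. Release by DTT answers the question equally well for a conjugate made from a persulfide or from a bridged precursor.

We will incubate one portion with 1 mM DTT for 15 minutes at 30 °C and hold a matched portion in buffer. Equal amounts will be loaded unboiled. We will score loss of the PEG-shifted band together with the appearance of protein at the unmodified monomer position. If shifted material remains, we will repeat with more DTT before scoring it as resistant.

A batch whose shifted band persists in buffer and returns to the monomer position with DTT will be accepted as reducible.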